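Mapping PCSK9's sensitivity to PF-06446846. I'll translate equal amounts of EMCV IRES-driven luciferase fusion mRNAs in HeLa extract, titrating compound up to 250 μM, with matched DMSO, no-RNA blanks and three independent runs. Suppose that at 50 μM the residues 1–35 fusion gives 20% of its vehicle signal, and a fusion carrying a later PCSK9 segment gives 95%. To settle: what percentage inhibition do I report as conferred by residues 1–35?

Your signal passes from mRNA through initiation, elongation and folding to light, so it helps to ask where else the compound could take some away. It might inhibit IRES-driven initiation, slow the extract generally or inhibit luciferase itself. Any of those would have to remove most of the signal to explain your result, yet the later-segment fusion uses the same IRES, extract and enzyme and retains 95%. Shared effects therefore amount to only about 5% at 50 μM, although they could be larger at 250 μM.

Residues 1–35 also contain the hydrophobic signal peptide, which could divert some product or impair its folding and make that fusion dimmer. However, you compare each construct with its own vehicle, so a fixed difference in yield or brightness cancels. To mislead you, it would have to depend strongly on the compound, which is much less likely than the known action of PF-06446846 on the nascent chain. Ribosomes stalled in this segment never complete luciferase, so the missing light is a fair measure of missing full-length product.

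Report 80% inhibition relative to vehicle at 50 μM for the residues 1–35 fusion, alongside 5% for the later segment, using blank-subtracted signals. If you want a single figure for the sequence-specific effect, it is 1 − 0.20/0.95, or about 79%. The correction is a ratio because the surviving fractions multiply, so subtracting to get 75% would slightly understate it. Either way, residues 1–35 are sufficient to confer roughly 80% inhibition in this assay.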